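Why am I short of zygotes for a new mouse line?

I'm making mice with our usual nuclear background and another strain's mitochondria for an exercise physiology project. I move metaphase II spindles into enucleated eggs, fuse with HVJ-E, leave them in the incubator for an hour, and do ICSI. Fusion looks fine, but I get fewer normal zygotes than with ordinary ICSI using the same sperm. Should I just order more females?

Try moving ICSI to the beginning before buying more animals. Even with HVJ-E, aspiration and fusion can activate an egg, so some of yours may reach anaphase during that hour without any sperm present.

Take only as many eggs as you can process without stopping. Inject each intact recipient away from its spindle, then put it straight into 2.5 µM cytochalasin B for 5–10 minutes. Remove its spindle and pick up the donor's with minimal cytoplasm. Dip half the karyoplast in HVJ-E for 40–60 seconds, slide it under the zona, and hold it against the membrane for 3–5 minutes. Wash well once it has fused, because leftover cytochalasin can prevent polar body extrusion.

Count eggs showing two pronuclei plus a second polar body, and divide by all those you reconstructed. That fraction can come close to your plain ICSI rate.

The support comes mainly from one lab, others have had mixed outcomes, and younger eggs may gain less. Check by running both orders on the same days at equal egg age, with about 80 eggs each.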